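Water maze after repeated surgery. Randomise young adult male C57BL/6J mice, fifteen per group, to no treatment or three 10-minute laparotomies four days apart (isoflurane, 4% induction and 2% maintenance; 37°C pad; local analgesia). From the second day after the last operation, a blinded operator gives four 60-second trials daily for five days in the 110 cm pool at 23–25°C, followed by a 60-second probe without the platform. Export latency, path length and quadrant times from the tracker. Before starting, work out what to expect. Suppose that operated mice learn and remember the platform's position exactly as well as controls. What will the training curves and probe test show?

Training begins two days after the last laparotomy, and latency depends on swimming speed as well as memory. To separate the curves, soreness or residual anaesthetic would have to slow the mice appreciably. That is unlikely here. Isoflurane from a ten-minute operation is long gone, young adults generally move normally within a day or two of such brief surgery, and each swim lasts at most a minute. Any remaining stiffness should be slight and fade early in training. The exported path lengths also give a measure of learning that is largely independent of speed, and the probe comes about a week after surgery.

Expect the training curves to overlap within sampling error. As a rough guide, latencies in both groups should fall from 40–50 seconds on the first day to 15–20 seconds by the fifth, with path lengths shortening in parallel. In the probe, both groups should favour the target quadrant to a similar degree, spending well above the chance value of 15 seconds there.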